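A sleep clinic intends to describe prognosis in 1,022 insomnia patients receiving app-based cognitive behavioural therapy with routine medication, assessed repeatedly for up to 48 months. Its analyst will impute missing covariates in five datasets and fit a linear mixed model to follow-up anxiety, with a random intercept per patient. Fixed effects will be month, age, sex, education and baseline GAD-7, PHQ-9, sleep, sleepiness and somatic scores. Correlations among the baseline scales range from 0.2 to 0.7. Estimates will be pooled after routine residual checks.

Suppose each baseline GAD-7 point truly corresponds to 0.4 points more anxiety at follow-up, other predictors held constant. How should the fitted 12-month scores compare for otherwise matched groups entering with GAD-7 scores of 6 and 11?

Let's follow two otherwise matched patients, one entering at GAD-7 6 and the other at 11. Both use the app, take medication and have good and bad weeks. By month 12, neither need be in their starting state, but our 0.4 already describes how much of the initial difference carries into follow-up, so we don't discount it again for recovery or regression to the mean.

The more anxious patient probably also feels more depressed, so could the model struggle to separate the two scores? A correlation of 0.7 alone gives a variance inflation factor of about two, and the other scales might raise that to roughly three. With 1,022 patients and score standard deviations of roughly four to five points, we get a rough standard error of 0.03 to 0.05. Obscuring a slope of 0.4 would take near redundancy among the scales, which these correlations don't suggest. Collinearity also widens the interval without biasing the estimate.

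Holding month and the other predictors equal, we are left with (11 − 6) × 0.4. The group entering at 11 should have fitted 12-month scores about 2 points higher, give or take roughly half a point.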